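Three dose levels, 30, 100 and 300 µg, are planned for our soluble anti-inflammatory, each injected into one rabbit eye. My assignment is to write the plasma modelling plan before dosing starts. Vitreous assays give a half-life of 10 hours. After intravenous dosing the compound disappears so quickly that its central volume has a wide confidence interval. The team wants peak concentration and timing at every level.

The biggest unknown is one that neither dataset contains: how long the journey from vitreous to bloodstream takes. Treating it as instantaneous could give me a peak that is much too early and about twice too high, with next-day levels too low.

I'll specify two candidates. In the first, vitreal loss k1·A goes straight to the central compartment. In the second, it fills a holding compartment B that drains there at k2·B. With k1 ≈ 0.07/h, I'll explore k2 from 0.023 to 0.21/h. Matching rates put the peak around 15 hours despite the fast clearance.

Only a couple of compounds support this delay, and other labs' findings are mixed, so our samples must settle it. I want 0.5, 1, 2, 4, 7, 10, 14, 18, 24, 30, 45 and 60 hours. If the earliest is highest, I may have missed an earlier maximum.

After confirming dose proportionality, I'll fit one k2 across all groups, with vitreal and systemic rates held constant. Volume can float too, provided it stays inside its original interval. I'll choose between candidates by curve shape, since their total areas are identical.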